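When successive measurements draw on different parts of a whole, differences between the parts get reported as change.

Blood applied to a glass-fiber strip leaves a plasma zone that looks uniform, yet, for unknown reasons, yields most protein beside the red cells. A piece cut there makes its donor seem richer in protein than one sampled further along.

Likewise, waters sampled for plankton by merchant ships can appear to cool while their region warms, possibly because routes drift into colder water over the decades. In both cases the label stays fixed while the material under it can change.

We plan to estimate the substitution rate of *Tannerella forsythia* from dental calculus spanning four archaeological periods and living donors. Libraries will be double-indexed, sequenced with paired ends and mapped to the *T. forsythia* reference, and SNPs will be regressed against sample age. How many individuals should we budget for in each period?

That number assumes that every period supplies the same organism. Mapping doesn't ensure this, since it gathers close relatives too. Their proportions can wander as a cut or a route does, and differences between species will then distort the rate, however many individuals we add. Here there is no position to hold fixed, so membership must be established afterwards.

Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* with excess SNPs and lacks prtH and forsylisin. It passes for an ancestor that later gained virulence. Set the budget as follows.

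1. Assemble and bin each pilot sample separately, keeping genomes at least 50% complete and under 10% contaminated.
2. Cluster them at 95% average nucleotide identity with ancient and modern genomes from across the genus, and confirm the clusters with a marker-gene tree.
3. Only then choose references, and align each species separately.
4. Scale each period's sampling by its yield of confirmed *T. forsythia*.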